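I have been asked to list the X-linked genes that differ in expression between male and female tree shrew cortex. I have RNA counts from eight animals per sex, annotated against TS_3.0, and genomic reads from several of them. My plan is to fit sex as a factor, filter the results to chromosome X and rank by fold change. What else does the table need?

I need evidence that females carry each gene. TS_3.0 lists no Y, yet its X at about 4.54–6.14 Mb is male-only, likely misassembled Y. Expressed Y genes would enter my table as male-biased X genes.

I'll first compute female-to-male DNA depth in windows across the genes, scaling each animal to its autosomes and retaining zeros. My starting cutoff for candidate Y is a ratio below about 0.3, although Y can score higher. I'll confirm candidates by male-specific PCR and strike genes in misplaced blocks from the list before ranking.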